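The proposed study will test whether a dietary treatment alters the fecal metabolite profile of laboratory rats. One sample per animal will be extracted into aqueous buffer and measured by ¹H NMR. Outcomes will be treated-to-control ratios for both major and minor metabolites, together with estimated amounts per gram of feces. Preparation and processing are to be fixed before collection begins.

All outcomes will be measured in ultrafiltrates. Unfiltered rat fecal water contains a sample-dependent broad background that ordinary integration adds to metabolite areas, with the greatest effect on minor compounds. About half of unfiltered samples would also be expected to miss a 1 Hz TSP linewidth limit.

Each 3 kDa filter will receive ten washes to remove glycerol (500 μL water, 14,000 × g, 5 minutes). Fecal water will then be filtered (350 μL, 14,000 × g, 30 minutes, 4 °C), and the spectra phased, linearly baseline corrected and integrated.

Is this certain to work? It dependably leaves little or no background, but it does not guarantee correct absolute amounts, because the filter may retain metabolites. Recovery will therefore be calculated from aliquots spiked before filtration, as the spiked result minus the unspiked result, divided by the amount added.

Should filtering every sample prove impossible, all will be run unfiltered with baseline subtraction, and key findings verified at neighboring window widths and in filtered aliquots. Matching baselines will not count as evidence of accuracy. Otherwise, we will report ratios from filtrates and give amounts per gram alongside their recoveries.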